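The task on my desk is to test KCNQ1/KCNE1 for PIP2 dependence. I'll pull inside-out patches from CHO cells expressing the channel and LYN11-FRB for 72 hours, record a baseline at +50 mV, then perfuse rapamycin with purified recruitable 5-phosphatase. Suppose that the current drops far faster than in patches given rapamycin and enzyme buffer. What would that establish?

Dividing by a pre-trigger reading makes me pause, since a tool that is nominally off can already be working on a sensitive target. Coexpressed with its anchor, the phosphatase Pseudojanin can drain away nearly all this current before rapamycin. It doesn't happen in every lab, which is why people expressing it should check baseline density against a dead enzyme.

But that requires the enzyme to be there beforehand. My cells make only the channel and anchor, and the phosphatase stays in its reservoir until the baseline is recorded. It can't have touched that reading. I'll normalise each patch to its own starting current, allow for rundown using the buffer patches, and take the extra loss as evidence that the current depends on PIP2.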